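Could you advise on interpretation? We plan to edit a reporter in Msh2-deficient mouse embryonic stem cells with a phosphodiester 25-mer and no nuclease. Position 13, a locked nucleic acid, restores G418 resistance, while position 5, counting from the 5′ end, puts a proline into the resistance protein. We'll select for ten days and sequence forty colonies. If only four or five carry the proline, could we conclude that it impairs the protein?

You couldn't, because you would be reading absence among survivors as evidence of harm, which assumes that the change was delivered in the first place. When a cell incorporates only part of a donor, an outlying change can be rare without ever having been tested by selection.

Your proline is in that position. In these cells the first six to eight nucleotides appear to be removed after annealing, probably by an endonuclease that nobody has identified. A cut anywhere between your two changes discards the proline and leaves resistance. Even a harmless change at position 5 turns up in only about a tenth of colonies, so you could condemn a perfectly tolerable substitution.

Reorder the oligo with phosphorothioate at linkages 5–6, 6–7 and 7–8, keeping ordinary DNA at position 5 and phosphodiesters elsewhere. The block must sit directly against the change, on the side facing the selected edit. There it gives roughly nine in ten colonies with both, whereas three bases further inward it gives about half, and at the 5′ tip it gains nothing. Since rates may vary with sequence, run an identically protected oligo with a synonymous change at or beside that position. If the synonymous change is common and the proline stays rare, you have grounds to suspect harm.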